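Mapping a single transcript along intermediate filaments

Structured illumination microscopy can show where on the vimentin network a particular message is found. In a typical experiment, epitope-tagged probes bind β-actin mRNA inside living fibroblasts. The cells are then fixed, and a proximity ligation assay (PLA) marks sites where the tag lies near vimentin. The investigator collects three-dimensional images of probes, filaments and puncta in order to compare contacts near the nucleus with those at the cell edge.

Once probes have hybridized in the living cell, the protein partner governs the choice of fixative. Paraformaldehyde is the habit inherited from conventional in situ hybridization, yet at 1% it can leave vimentin contacts undetected, whether made in PBS or a cytoskeletal buffer. Methanol followed by acetone gives more PLA signal with no evident sacrifice of probe signal. Ordinary staining may look identical after either treatment.

Allow 15 minutes of recovery in medium after probe delivery. Immerse the coverslips in −20 °C methanol for 10 minutes, transfer them to cold acetone for 2 minutes, and rinse three times in PBS.

This advice rests on limited evidence from poly(A)+ RNA, so verify it for an individual transcript. Run PLA under both fixatives on about 30 cells each, on two occasions, and divide puncta by probe volume. Under each, confirm that signal nearly vanishes with untagged probes and after vimentin disruption (6 mM acrylamide, 4 hours). Select the treatment that maximizes specific PLA signal while preserving probe volume and filament structure.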